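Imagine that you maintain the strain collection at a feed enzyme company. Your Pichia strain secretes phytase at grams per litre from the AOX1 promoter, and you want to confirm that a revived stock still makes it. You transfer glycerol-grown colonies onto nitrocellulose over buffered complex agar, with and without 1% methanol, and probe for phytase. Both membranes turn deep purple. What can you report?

You first need an empty-vector strain, washed and stained alongside yours. If it stays pale, the purple supports phytase secretion. If it darkens, suspect cellular phosphatase or nonspecific antibody binding. Leaving out methanol cannot settle this, because a heavy producer can stain fully without it, probably through partial derepression feeding an easily saturated stain. Expect visible grading, at around 0.05–0.2% methanol, only from a weak producer. This behavior is sparsely documented, so check it with your methanol-free plate incubated well away from any vapor.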